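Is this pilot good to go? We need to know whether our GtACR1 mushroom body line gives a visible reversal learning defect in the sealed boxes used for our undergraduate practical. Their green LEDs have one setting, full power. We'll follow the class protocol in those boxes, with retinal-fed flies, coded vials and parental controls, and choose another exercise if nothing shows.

Scoring bias would be the common objection, but coding the vials deals with it.

Testing only at the top of a range can also hide a response that exists lower down. Some mushroom body silencing effects show up under dim light and, for reasons still unclear, fade out under bright light. That undermines anyone who takes a bright-light null to mean that the neuron has no role.

Your decision, however, involves no claim about other intensities. The students' boxes deliver one dose, and you are testing exactly that dose. Your line might well have a phenotype in weaker light, but it would be of no use to the class.

Run the pilot as written. Keep the exercise if the defect is clear, and otherwise record that none was detected in these boxes and pick another.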